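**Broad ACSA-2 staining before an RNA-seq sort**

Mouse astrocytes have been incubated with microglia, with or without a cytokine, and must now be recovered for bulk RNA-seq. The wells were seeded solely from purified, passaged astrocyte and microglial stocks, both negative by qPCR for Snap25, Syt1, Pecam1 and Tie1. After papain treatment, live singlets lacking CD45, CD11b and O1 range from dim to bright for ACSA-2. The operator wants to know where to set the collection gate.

Most people would first collect everything above the fluorescence-minus-one control, and here that is the right choice.

Such a gate causes trouble in suspensions of adult mouse brain. There, ACSA-2-intermediate events with their own scatter profile pass the viability, singlet and exclusion gates and add both neuronal and endothelial RNA, however poorly the neurons survive. Those sorts call for collecting only ACSA-2-high cells. These wells, however, were seeded from stocks with no detectable neuronal or endothelial material, so the source of that RNA is absent. Restricting collection to bright cells would cost yield and could select an unrepresentative subset of astrocytes.

Proceed as usual:

1. Filter the suspension and keep it cold. Block Fc receptors, stain with the antibody panel, wash, and add DAPI.
2. Set compensation with single-stain controls. Prepare a control lacking only ACSA-2 for each condition, since treatment can change autofluorescence.
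3. Gate cells on forward and side scatter to omit obvious debris, and then select DAPI-negative singlets.
4. Exclude events positive for CD45, CD11b or O1. The myeloid exclusions matter because microglia are present and can bind antibody through Fc receptors.
5. Place the ACSA-2 threshold just above the control background, following the same rule in both conditions.
6. Collect all positive cells, dim and bright together, alternating treated and untreated samples through the session.
7. Rerun a small aliquot sorted into buffer to confirm purity. Lyse the remaining cells promptly, extract the RNA, and check its integrity before making libraries.
8. After sequencing, confirm that astrocyte genes such as Aldh1l1 and Slc1a3 are expressed and that microglial genes such as Cx3cr1 and Itgam are very low.

If microglial transcripts do appear, revisit the singlet and myeloid gates. The spread in ACSA-2 brightness alone requires no correction.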